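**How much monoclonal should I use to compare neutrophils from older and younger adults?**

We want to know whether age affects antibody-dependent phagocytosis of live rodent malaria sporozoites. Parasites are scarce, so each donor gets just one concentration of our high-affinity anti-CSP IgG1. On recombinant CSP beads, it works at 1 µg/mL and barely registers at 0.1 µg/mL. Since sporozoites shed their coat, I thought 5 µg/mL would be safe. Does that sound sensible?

**Best answer:** Your dose probably belongs nearer 5 ng/mL. Beads can make a potent CSP antibody look far weaker than it is on live parasites, despite the shedding. At 5 µg/mL, saturation could hide an age difference in antibody sensitivity, and direct killing could distort uptake.

Spend one preparation on a pilot at 125, 25, 5, 1, 0.2 and 0.04 ng/mL, plus a no-antibody control. Little is known about where the midpoint lies, so shift the series if you miss the slope. Then give every donor a roughly half-maximal dose, keeping volume and parasite number fixed.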